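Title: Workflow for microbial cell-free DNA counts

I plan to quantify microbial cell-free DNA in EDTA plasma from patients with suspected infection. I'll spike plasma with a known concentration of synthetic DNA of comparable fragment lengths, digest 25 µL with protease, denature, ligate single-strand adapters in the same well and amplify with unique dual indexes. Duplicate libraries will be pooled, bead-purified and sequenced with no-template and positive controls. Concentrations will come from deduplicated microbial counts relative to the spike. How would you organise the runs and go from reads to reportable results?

Randomise patients across batches, include both controls in each, and separate pre- and post-PCR work. Demultiplex on both indexes, trim, remove human reads, align to curated microbial genomes and deduplicate. Calculate molecules/µL as unique microbial counts divided by unique spike counts, multiplied by spike molecules/µL of plasma. Report organisms that exceed no-template background and your validated detection limit, provided the controls and minimum spike recovery pass.

Unextracted plasma could reduce library yield, but the size-matched spike experiences the same inhibitors in the same well, so those losses largely cancel in the ratio. Severe inhibition would appear as low spike recovery and trigger a repeat. Background thresholds separate real signal from reagent DNA.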